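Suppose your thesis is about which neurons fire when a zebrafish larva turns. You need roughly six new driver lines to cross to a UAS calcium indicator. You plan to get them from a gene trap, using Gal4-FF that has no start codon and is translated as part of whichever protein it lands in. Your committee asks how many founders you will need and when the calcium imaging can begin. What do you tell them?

Both answers depend on your activator. With Gal4-FF in this design, plan on a small screen giving you no lines, and so nothing to image. Switch to Gal4-VP16. Yes, it is toxic when overexpressed, but that has not been evident with these fusions.

The evidence rests on one backbone, so if you still want FF, inject both, image identically at three days, and discard it if it is dimmer. Then raise the brightest 20–30%. With VP16, budget about seven founders per line, so about forty for six, and more because only some will label your neurons. Schedule imaging after those crosses.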